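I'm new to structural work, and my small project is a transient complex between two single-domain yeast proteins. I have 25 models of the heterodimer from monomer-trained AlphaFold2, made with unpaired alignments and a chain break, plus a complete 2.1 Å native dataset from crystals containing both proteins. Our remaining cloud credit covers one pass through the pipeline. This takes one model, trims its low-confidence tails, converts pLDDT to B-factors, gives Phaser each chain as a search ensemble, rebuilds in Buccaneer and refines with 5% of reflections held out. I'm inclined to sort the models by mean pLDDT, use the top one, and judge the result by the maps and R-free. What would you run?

The main worry with these models is the interface. Monomer-trained AlphaFold2 with unpaired alignments has little information about how the partners meet, and a transient complex is a hard target. Mean pLDDT mostly reflects confidence in local structure, so your top model could have two excellent folds docked quite wrongly. That would matter if you searched with the dimer as one rigid body, but your pipeline gives Phaser each chain separately. The predicted docking is discarded and the diffraction data decide where each protein sits, so ranking by interface confidence would buy you nothing.

The average could also mislead by rewarding differences in tails that you will trim anyway, or by letting a good large chain hide a poor small one. For single-domain proteins, though, the 25 cores are likely to be very similar, and there are no hinges between domains to get wrong. Trimming and converting pLDDT to B-factors already reduce the influence of doubtful regions. Loops may shift on binding, but complete 2.1 Å data should let Buccaneer rebuild them.

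Model bias is the remaining risk, since molecular replacement maps tend to resemble the search model. At this resolution, with reflections held out, a wrong solution is unlikely to pass for a right one. A correct solution should give clear signals for both chains in Phaser, sensible packing, density for features the model lacked, and an R-free falling to roughly 0.30 or below. A wrong one usually stalls near 0.50. I can't promise success without seeing the data, but nothing you describe suggests a better use of your single pass.

I would run it as you proposed. Take the model with the highest mean pLDDT, send it through the pipeline unchanged, and judge the result by the maps and R-free.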